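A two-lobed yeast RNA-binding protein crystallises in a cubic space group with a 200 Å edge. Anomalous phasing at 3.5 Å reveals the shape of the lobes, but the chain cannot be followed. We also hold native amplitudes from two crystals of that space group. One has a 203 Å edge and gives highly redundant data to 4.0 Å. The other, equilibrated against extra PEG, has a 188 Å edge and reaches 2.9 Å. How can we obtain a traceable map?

Average first with the 203 Å crystal, then solve the 188 Å crystal by molecular replacement with each lobe's improved density.

Diffraction samples the molecular transform at points set by the cell. Near 4 Å, an axial index here is 200/4 = 50, so a 1.5% change shifts the sampling by about 0.75 of a lattice spacing. Even the close crystal therefore provides new constraints.

Those constraints assume that ρ₂(Rx + t) = ρ₁(x) throughout the mask, for one rotation R and translation t. However, the small cell has lost 1 − 0.94³ ≈ 17% of its volume, which may twist the lobes. A swing θ moves density at radius r by 2r sin(θ/2), or about 5 Å for 20° at 15 Å. Averaging would then mix helix with solvent.

So density-modify, mask tentative helices and average with the consistently indexed close set, refining a near-identity operator. Search the 2.9 Å data lobe by lobe, check that the solutions adjoin, and build if both become interpretable. Support for this order is limited, so verify that connectivity improves and Rfree falls.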